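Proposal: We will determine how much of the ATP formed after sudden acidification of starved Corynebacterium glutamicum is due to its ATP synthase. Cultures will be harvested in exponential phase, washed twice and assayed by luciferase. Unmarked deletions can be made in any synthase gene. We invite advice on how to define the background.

Review: A genetic background assumes that everything untargeted still works. Because functions depend on common structures, that often fails, and the target looks more necessary than it is. Replacing domains of the fly receptor Robo3 to block its cleavage, for instance, abolishes binding to a helper protein.

Here, deleting F1 might weaken other ATP sources, inflating the synthase's contribution. For unknown reasons, starved Zymomonas lacking F1 responds poorly even to glucose, while a metabolically competent FO deletion still responds to acid. Corynebacterium needs its own check.

Please build both deletions, and give every starved strain a 5 mM glucose pulse alongside acid and mock pulses. A flat acid trace alone cannot establish the ATP's source. Accept a mutant as provisional background only if its glucose response matches wild type, and give no percentage if neither does.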